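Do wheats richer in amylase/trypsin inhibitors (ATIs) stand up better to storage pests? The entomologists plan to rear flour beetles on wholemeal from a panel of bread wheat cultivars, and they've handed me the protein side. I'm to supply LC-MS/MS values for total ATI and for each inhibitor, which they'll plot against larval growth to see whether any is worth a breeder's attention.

Their plots depend on how well I measure amylase inhibitors such as 0.19 and 0.53, and those are sensitive to sample preparation. In some wheat flours they read much lower, as does WASI, after hot propanol/Tris/DTT and acetone precipitation than after mild ammonium bicarbonate. The total drops too, and only the chymotrypsin inhibitor WCI goes up. If I chose propanol for its impressive protein yield, I could blur the very relationship they're looking for.

Bicarbonate is therefore my starting point. I'll weigh out 50 mg, add 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8), and allow 30 minutes at 22°C before a 25-minute spin at 3,550 × g. After a second identical extraction, the combined supernatants go into the vacuum concentrator.

Labs have reached different conclusions about which workflow reads higher, so one typical cultivar goes through both first, in triplicate. The propanol version takes 50 mg through two 30-minute extractions at 60°C, each with 1 mL of 50% 1-propanol in 0.5 M Tris-HCl (pH 8.8) with 1% DTT, and 25-minute spins at 3,750 × g. I'll make the pool up to 2 mL, withdraw 1.5 mL, and leave that with 6 mL of ice-cold acetone at −20°C until morning.

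After digestion I'll quantify with labelled peptide standards and calculate amounts per gram of flour, remembering that the acetone pellet represents just 37.5 mg. Then I'll set the totals side by side, followed by each inhibitor. If propanol keeps up on everything the entomologists need, it's usable.

Every cultivar must get the same treatment. Even then recovery may vary among flours, so I won't make much of tiny differences in rank. If the pilot favours bicarbonate for the amylase inhibitors, those are the extracts I'll use for the whole beetle panel.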